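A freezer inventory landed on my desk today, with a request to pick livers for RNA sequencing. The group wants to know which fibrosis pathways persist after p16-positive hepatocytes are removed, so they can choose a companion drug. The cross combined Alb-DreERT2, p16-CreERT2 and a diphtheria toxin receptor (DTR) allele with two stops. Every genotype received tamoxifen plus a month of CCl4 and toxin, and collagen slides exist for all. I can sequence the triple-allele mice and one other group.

The drug shortlist will depend on my reference group. My instinct is to take p16-CreERT2; DTR, which matches the knock-in. But those livers never had a stop removed across the hepatocyte population. In the triple-allele mice, most hepatocytes spent a month of toxin dosing with just one cassette protecting them. If it leaks, their deaths could switch on wound-healing genes, and I would nominate a drug against damage our own system caused.

I will therefore sequence Alb-DreERT2; DTR littermates without Cre, after confirming that their tamoxifen, toxin and CCl4 schedules were identical. They should share that background injury. My contrast will be triple-allele versus this group, with a note that p16 dosage and Cre activity are unmatched.

Read-through is only a proposed mechanism, so first I will rescore the slides by zone. CCl4 mainly injures zone 3. Extra collagen in zones 1 and 2, confined to animals carrying both Dre and DTR, would point to the artifact. I expect it to be mild after a month, but it could still mislead our pathway ranking.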